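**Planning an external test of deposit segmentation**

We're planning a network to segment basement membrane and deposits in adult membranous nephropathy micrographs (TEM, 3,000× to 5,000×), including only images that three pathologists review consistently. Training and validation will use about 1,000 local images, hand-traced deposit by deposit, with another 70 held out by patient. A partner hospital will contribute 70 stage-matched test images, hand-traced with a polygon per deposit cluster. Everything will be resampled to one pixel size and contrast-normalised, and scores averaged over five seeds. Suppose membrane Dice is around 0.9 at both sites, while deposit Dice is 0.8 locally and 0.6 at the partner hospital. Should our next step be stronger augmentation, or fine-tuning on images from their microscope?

Before we choose, let's draw three neighbouring deposits. Locally, we trace three outlines. The partner draws one polygon, which also takes in the membrane between them. Our network has learned to exclude those gaps, so it is penalised there even when it finds every deposit.

How much could that cost? If deposits fill roughly 60% of a polygon, a perfect deposit-by-deposit prediction scores 2 × 0.6 / 1.6, or 0.75. Add our ordinary local errors and we land around 0.6 to 0.65. The tracing convention could explain the whole drop, and unlike ordinary disagreement over edges, which affects both sites, it consistently penalises one.

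Could the microscope still matter? Faint deposits may be more sensitive to imaging than membrane is, but we have matched scale, contrast and stage, and membrane Dice holds at 0.9. That makes imaging the weaker suspect.

So we should do neither yet. Let's have perhaps 20 partner images retraced deposit by deposit, without showing the predictions, and rescore the same models. We should expect much of the gap to close. Augmentation cannot fix a different label definition, and fine-tuning would raise the score by teaching the network to fill gaps. Only a deficit that survives matched tracing would justify either.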